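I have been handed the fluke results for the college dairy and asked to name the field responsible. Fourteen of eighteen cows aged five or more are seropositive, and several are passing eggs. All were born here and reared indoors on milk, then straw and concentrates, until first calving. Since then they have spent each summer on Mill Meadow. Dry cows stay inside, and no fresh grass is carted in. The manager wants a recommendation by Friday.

My first question is whether these cows could have brought their flukes to the meadow. That matters where heifers graze other land and go untreated, because a few surviving flukes can apparently keep many of them seropositive well into adulthood. In such a herd, I could not locate transmission from old cows' positive results.

Here, though, there was no heifer grazing, and the rearing diet offered no plausible route of infection. Dry periods and carted grass add no other source. Whether a cow picked up her flukes last autumn or three summers ago, she picked them up on Mill Meadow. The eggs also confirm that the antibodies reflect real infection in the group.

I can therefore take the ordinary reading, with no need for an age profile or a season following negative animals. I will name Mill Meadow, recommend fencing off its wet ground, and ask the herd vet to arrange treatment compatible with milk withdrawal rules. We can follow bulk milk antibodies afterwards to see whether control is working.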